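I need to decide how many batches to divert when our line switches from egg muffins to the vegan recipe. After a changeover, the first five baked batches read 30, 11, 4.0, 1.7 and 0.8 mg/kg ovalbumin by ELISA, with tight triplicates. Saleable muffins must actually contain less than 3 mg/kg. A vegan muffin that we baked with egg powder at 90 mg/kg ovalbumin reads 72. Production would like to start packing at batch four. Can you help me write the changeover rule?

Hold batches four and five for now, because the rule depends on recovery near 3 mg/kg, which you have not measured. Your 80% factor puts batch four at 2.1 mg/kg, but that batch fails if recovery is below 1.7/3, or 57%. Recovery from baked food can slide to around 40% at trace levels, however tight the triplicates. That would put it above 4 mg/kg and make the line appear to clear sooner than it does. The evidence for this decline is narrow, so measure it in your muffins.

1. Make a blank and references at about 1.5, 3, 6 and 15 mg/kg. Stir a diluted egg premix into the batter for even distribution, then bake as in production.
2. Calculate each true content as milligrams of ovalbumin added divided by kilograms of finished muffin, which allows for baking loss.
3. Extract each level several times alongside the batch samples. Divide mean reading by true content, and use one factor only where that recovery is flat.
4. Elsewhere, convert a reading y using c = c1 + (y − y1)(c2 − c1)/(y2 − y1), where y1 and y2 are the reference readings on either side and c1 and c2 are their true contents. Do not extrapolate below the lowest reference.
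5. Check the curve with a separately prepared 3 mg/kg reference. A batch passes only if it reads below this reference by more than the measurement uncertainty.
6. Start packing at the first batch that passes and is followed only by passing batches. Repeat over several changeovers, sampling beyond batch five, and write the rule from the slowest clearance.

If you fit a washout curve, use the converted contents. A recovery that shrinks with concentration makes the raw readings fall faster than the egg itself does.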